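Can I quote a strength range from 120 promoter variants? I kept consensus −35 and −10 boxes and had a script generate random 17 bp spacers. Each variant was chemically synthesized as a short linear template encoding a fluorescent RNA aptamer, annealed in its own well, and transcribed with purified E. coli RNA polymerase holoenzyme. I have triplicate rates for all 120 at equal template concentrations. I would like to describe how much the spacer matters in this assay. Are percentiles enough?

Yes, percentiles will do. Subtract the no-template background, average each triplicate, and report the median with the 10th and 90th percentiles. Get confidence intervals by bootstrapping over variants, and show the replicate scatter so readers can judge how much of the spread is noise.

Your design would worry me if the templates had come from picked colonies. Promoters this close to optimal can prevent their host from forming a colony, even when translation is weak. The survivors then show too low a ceiling and can be rich in motifs that dampen transcription. In that case you would compare colony yields and sequences with a low-activity library and a promoterless one before trusting the range.

However, your DNA went straight from chemical synthesis into the reaction, and every sequence you drew has a measurement. No cell ever had to tolerate it, so those control libraries would have nothing to detect.

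Ordinary sampling logic therefore holds. Another random spacer has about a 1 in 121 chance of beating your current best under the same reaction conditions.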